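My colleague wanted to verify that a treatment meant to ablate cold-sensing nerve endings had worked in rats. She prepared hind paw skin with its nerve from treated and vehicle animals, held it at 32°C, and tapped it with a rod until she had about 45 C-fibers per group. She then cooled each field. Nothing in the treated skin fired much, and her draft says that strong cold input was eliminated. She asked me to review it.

Every unit entered this dataset by answering a tap, and there are only about 45 per group. An unseen class could therefore still account for roughly 3/45, or 7%, of the fibers sampled this way. A few vigorous survivors could have been missed by chance even if they respond to touch, and pure thermoreceptors would never have been found. The word "eliminated" is premature.

She should add a cold-guided search in both groups. With fast perfusion at 33–35°C, she should split filaments down to one to five mechanical fields and sweep a small ice cube slowly above the corium without touching it. The warmer bath exposes fibers whose thresholds lie near her old baseline. Each spot giving immediate firing should be ringed, verified as one unit, rewarmed and cooled to about 7°C over a minute.

Search effort should be comparable between groups, with every filament logged. At least 100 treated filaments is a reasonable start, although that guide comes from mice and her vehicle rats should confirm that the search works. She should plot the two samples separately and calculate the percentage of responders from tapped units only.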